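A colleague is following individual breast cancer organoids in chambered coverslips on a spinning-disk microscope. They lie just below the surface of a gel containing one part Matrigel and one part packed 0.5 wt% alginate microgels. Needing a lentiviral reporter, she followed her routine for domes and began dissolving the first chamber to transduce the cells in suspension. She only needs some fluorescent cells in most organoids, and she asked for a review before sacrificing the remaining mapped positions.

Leave the remaining gels intact and add the vector to their medium. Her routine suits pure Matrigel, which blocks nearly all transduction once set. This microgel mixture largely lifts that barrier, whatever bulk alginate's mesh size suggests, so she can expect roughly 80–90% of organoids to contain labeled cells while keeping their positions.

Because the evidence comes from one organoid type and reporter, she should first pilot dose and exposure in spare chambers, with pure Matrigel, suspension-transduced and vector-free controls. After a few days, she should score positive organoids and labeled cells within each.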